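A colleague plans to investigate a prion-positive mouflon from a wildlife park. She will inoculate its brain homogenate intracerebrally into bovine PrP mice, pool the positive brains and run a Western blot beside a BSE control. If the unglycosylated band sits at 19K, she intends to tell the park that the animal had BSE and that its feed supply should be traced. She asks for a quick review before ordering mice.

A 19K band would not justify that message. Among classical goat scrapie isolates that transmit to bovine PrP mice, about three quarters give 19K. Adding an ARQ blot would not settle it, since experimental goat BSE gives 21K in some tgShpIX mice.

She should put the same homogenate into ovine ARQ, ovine VRQ and bovine PrP mice. Each line's efficiency is its fraction positive times a mean survival score. That score is 1.00 under 200 days, 0.83 in the 200s, 0.67 in the 300s, 0.50 in the 400s, 0.33 in the 500s and 0.17 later. Goat BSE puts VRQ roughly 0.5 or more beneath both other hosts. She should also blot brains singly, since BSE in bovine PrP mice is mostly diglycosylated and scrapie-derived 19K much less so.

For mouflon this is an unvalidated starting point. Before ordering, she should confirm that her references stay well separated when mean survivals move by one standard error. She should then report probable BSE only if the gap and glycosylation agree, and call a conflict inconclusive.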